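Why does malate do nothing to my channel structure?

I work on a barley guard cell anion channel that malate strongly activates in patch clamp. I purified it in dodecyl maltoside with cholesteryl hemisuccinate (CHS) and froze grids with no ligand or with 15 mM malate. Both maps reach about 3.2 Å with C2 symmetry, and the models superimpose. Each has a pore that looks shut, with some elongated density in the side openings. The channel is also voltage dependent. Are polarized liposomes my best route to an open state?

Make a new preparation with no CHS in any buffer, starting at solubilization. Its sterol can lodge in those side openings, called fenestrations, while its succinate binds the arginines that normally hold malate. This appears to trap lipid-plugged states, so your maps may match because both samples contain the same competitor. Even 15 mM malate is no guarantee, since CHS concentrates in the micelle around the protein.

Try extracting in dodecyl maltoside and exchanging into lauryl maltose neopentyl glycol (LMNG). Hold other conditions fixed, and match the detergent in your CHS control. Freeze grids both with and without malate, so you can tell ligand effects from the effects of removing CHS. Meanwhile, search your old maps for sterols with head groups touching the likely malate site. Finding malate elsewhere in the pore would not rule out competition.

Next, drop C2 and classify on the pore and fenestrations, giving every dataset equal effort. Symmetry smears out asymmetric lipids, and unplugged particles may be a minority. Compare pore contents and side chains, because the backbones may differ by only about 1 Å RMSD.

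Then identify whatever density remains. Chains of 16–18 carbons suggest phospholipid, as LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, though not where it sits. Calculate pore radii with and without the modeled lipids to see whether lipid or protein makes the barrier. Bare chloride needs about 1.8 Å.

Finally, test the contacts by mutagenesis and patch clamp, and simulate permeation under voltage. A wide pore at zero voltage may still need to rearrange to conduct.

The evidence for this competition is indirect and comes from one channel, so for now report only that you detected no malate-dependent change in the presence of CHS. If removing it changes nothing, go on to liposomes.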